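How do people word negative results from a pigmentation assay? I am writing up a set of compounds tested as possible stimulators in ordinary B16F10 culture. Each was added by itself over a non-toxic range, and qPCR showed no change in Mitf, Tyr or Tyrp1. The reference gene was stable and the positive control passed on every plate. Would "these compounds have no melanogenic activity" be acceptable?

That sentence claims more than you tested. You looked for direct induction, but some substances only heighten the response to keratinocyte signals, and pure B16F10 cultures are missing those. A passing control cannot reveal the gap, because it stimulates the cells unaided.

Either state that potentiation was not examined, or add one experiment:

1. Most importantly, find the strongest αMSH dose that leaves your three genes, tyrosinase activity and melanin at resting levels. Search between 0.02 and 20 nM, with 0.2 nM as a provisional choice.
2. Treat for 72 hours with vehicle, compound, low αMSH, or both together. Keep solvent equal, omit phenol red, and retain your positive control.
3. Obtain 2^(−ΔΔCt) for the combination relative to low αMSH, and check the interaction by two-way ANOVA on ΔCt.

Anything active only in combination is a potentiator, pending enzyme and pigment measurements under the same conditions. Growing the cells with HaCaT keratinocytes is another route, provided your primers are mouse-specific. There is too little evidence to predict whether your compounds will respond, but a second negative would be much easier to defend.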